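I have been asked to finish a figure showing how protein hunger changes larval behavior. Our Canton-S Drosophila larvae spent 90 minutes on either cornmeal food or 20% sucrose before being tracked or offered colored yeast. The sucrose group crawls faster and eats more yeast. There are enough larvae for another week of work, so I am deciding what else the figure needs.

The sucrose concentration is what stops me. At 200 g/L divided by 342 g/mol, it is 0.58 M, enough to pull water from larvae. I should expect them to drink about twice as much as fed ones. Their yeast appetite therefore cannot tell me why they speed up.

The essential addition is a water rescue. I will move sucrose-treated larvae onto plain water for 15 minutes, then track them beside fed larvae and larvae left on sucrose. Water supplies no protein, so a return to fed speed would point to thirst. Any remaining gap may be nutritional. Rinses must be quick and identical, or I could rehydrate larvae by accident.

I will also measure drinking and yeast intake, adding a group starved for 90 minutes on wet paper. Both deprived groups should eat more yeast, but only the sucrose group should drink more. Appetite gets its own test with complete food containing 20% sucrose, which should keep yeast intake normal.

Until then, my legend will say that the speed increase may reflect thirst, protein hunger or both.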